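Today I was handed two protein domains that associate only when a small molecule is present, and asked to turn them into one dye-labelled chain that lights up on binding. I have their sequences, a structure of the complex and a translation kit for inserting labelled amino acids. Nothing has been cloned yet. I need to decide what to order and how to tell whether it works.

What will keep the dye dark? Tryptophans will, provided they can touch it. So I cannot pick the domain order by cloning convenience. I will count accessible tryptophans and place the richer domain directly after a single N-terminal dye.

I am tempted to label the linker too, as people do with antibodies. But I only gain from darkness that binding undoes, and two dyes might stay mutually quenched throughout. I would reconsider only if binding forced them apart.

My order is therefore an amber-containing tag, about eight flexible residues, the richer domain, about fifteen flexible residues, the other domain and a C-terminal purification tag. ATTO520 is my first dye.

I will read it empty (F0), saturated (Fsat) and unfolded in 7 M guanidine hydrochloride with 100 mM DTT (Fden), with a solvent control. Fden/F0 near one means I need more quenching. A high ratio with small (Fsat − F0)/(Fden − F0) means I need more release. A titration should confirm saturation.

This guidance comes from just one domain pair, so I will also try the reverse order.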